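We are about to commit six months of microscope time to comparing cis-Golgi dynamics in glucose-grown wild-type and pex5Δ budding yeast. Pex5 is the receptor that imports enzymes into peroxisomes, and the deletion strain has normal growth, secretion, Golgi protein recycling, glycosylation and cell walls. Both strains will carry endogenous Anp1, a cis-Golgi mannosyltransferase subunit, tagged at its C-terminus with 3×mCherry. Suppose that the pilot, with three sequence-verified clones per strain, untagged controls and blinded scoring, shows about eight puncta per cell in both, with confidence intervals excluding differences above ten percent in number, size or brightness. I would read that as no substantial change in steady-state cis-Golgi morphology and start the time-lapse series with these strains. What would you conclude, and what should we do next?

The pilot is a tight null, so what I need to know is whether the marker could have manufactured the agreement or hidden a difference.

Pex5 recognises C-terminal targeting signals, and we have given Anp1 a new C-terminus. If the tag bound Pex5, it could tether Golgi membranes to peroxisomes in the wild type alone. But I know Anp1 to be a type II membrane protein, which puts the tag in the lumen, away from cytosolic Pex5. Ordinary mCherry also lacks a canonical signal of that kind, and such an artefact should create a difference between strains, which we do not see. I can drop that.

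Three linked fluorescent proteins on a subunit of a multiprotein complex could also promote clustering or impair Anp1, and untagged controls would not reveal this. To mislead us, however, the tag would have to override a real effect of the deletion on number, size and brightness together. About eight puncta is plausible for the dispersed cis-Golgi of budding yeast, and normal secretion, recycling, glycosylation and walls give independent reasons to expect little change. Masking is possible, but nothing points to it.

Because mCherry tolerates acid and proteases, it can accumulate in vacuoles as the fusion turns over. That would usually give a broad glow, though, and hardly matching sets of small puncta. Its slow maturation dims newly made protein, but Anp1 is recycled between cisternae, so their appearance and disappearance should mainly reflect movement of protein that already fluoresces. Bleaching will limit movie length, but should do so equally under identical settings.

Finally, the same number of cisternae could arise from faster formation balanced by shorter lifetimes. That limits what snapshots say, and it is exactly what the movies will measure, although I would expect similar kinetics too, since peroxisomes matter little on glucose.

I am fairly confident that your reading is right: there is no substantial change in steady-state cis-Golgi morphology as reported by Anp1 under these conditions. We should start the time-lapse series with these strains.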